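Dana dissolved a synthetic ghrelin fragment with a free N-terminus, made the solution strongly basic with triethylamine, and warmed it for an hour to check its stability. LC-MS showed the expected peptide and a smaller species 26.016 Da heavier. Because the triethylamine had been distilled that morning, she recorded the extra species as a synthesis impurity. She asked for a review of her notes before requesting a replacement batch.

Dana should test the base before blaming the batch. Even freshly distilled triethylamine can carry acetaldehyde, which condenses with peptide N-termini and adds 26.016 Da. Trimethylamine and tripropylamine likewise give additions of 12 and 40 Da. She should mix n-propylamine into her triethylamine solution at 7–9 mol% of the triethylamine, wait 20 minutes at room temperature, and then add peptide. Alongside it, she should run peptide with untreated base and with no base. If only the untreated base produces the extra species, the reagent is responsible and she can keep the batch.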